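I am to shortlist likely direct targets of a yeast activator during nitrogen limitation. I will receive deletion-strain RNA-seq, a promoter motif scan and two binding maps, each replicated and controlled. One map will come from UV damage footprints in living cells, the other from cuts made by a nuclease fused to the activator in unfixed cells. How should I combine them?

I would be letting one map vouch for another, which misleads when a single fault can spoil both. Two ChIP maps have that weakness. They can overlook the same occupied promoters, possibly because crosslinking or antibody access is obstructed, making direct targets look indirect.

Is there such a step here? One method reads altered photochemistry, and the other reads cleavage by a tethered enzyme. Neither involves fixation or an antibody, so their agreement adds real evidence.

The ordinary overlap will do. I'll take the genes that respond to deletion, shortlist those with binding at a promoter motif, and rank those supported by both maps highest.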